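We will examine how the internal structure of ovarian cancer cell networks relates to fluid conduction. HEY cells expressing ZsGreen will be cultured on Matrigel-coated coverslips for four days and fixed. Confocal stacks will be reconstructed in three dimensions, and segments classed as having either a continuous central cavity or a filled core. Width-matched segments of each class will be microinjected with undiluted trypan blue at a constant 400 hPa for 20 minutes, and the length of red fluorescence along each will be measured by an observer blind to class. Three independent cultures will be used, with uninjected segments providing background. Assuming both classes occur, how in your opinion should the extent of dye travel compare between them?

The comparison turns on hydraulic resistance. A continuous cavity offers an open path for pressure-driven flow, whereas a filled core offers only narrow clefts between fixed cells. Since conductance rises steeply with channel width, even a modest lumen should carry far more fluid. Trypan blue fluoresces red when bound to protein, so it should mark the walls it passes and be readily distinguished from ZsGreen.

One possible concern is that ZsGreen expression alters how the cells assemble. This might change the proportion of hollow segments relative to unmodified HEY, but both classes come from the same labelled line and are assigned by their observed structure. To overturn the comparison, the label would have to selectively block cavities or open channels through filled cores, and there is no good reason to expect either.

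Dye could also move without a lumen. Fixed cells admit trypan blue, and sustained injection could force some between cells or along the Matrigel interface. To erase the difference, these routes would need to conduct about as well as an open cavity. That is unlikely, because fixation ends functional gap junction transfer, crosslinking resists splitting of the cord, and protein binding retards the diffusing dye. Much of the 400 hPa will also be dropped across a fine pipette tip. Local staining or reflux around the puncture is more plausible than extended travel.

Dye should therefore travel clearly farther in segments with a continuous central cavity, probably along much of the open length until it meets a closure or leak. Filled segments should show a short patch around the injection site, above the uninjected background but well short of the hollow segments. The planned comparison should support the conclusion that a continuous cavity permits fluid conduction in these fixed networks.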